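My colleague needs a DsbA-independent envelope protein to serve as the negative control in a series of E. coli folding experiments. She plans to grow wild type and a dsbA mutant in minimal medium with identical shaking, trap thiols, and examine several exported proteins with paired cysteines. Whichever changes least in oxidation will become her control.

Trapping records the disulfides that accumulated during growth, however they formed. With aeration, some real substrates, including OmpA, remain substantially oxidized without DsbA, so her rule could select one. Limiting oxygen removes much of that oxidation, whether air itself or an aerobic pathway supplies it.

To check her strain, she should grow duplicate pairs both shaken and in completely full 15 mL screw-cap tubes, harvest into ice-cold trichloroacetic acid (10% w/v final), and trap identically. I recommend choosing only a protein whose oxidation matches between strains within each condition.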